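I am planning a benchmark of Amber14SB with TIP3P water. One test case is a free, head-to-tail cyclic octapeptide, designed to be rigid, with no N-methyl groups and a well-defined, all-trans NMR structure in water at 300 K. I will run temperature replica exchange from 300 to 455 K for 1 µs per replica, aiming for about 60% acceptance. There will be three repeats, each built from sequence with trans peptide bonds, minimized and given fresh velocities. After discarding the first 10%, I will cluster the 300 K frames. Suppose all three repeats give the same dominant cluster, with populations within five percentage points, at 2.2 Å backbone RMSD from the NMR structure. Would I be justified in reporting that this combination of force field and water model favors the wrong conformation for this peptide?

A backbone RMSD of 2.2 Å is substantial for a ring of eight residues, and probably means a different arrangement of turns. Since the NMR structure is well defined and was determined in water at your analysis temperature, I wouldn't attribute that gap to a loose reference or mismatched conditions. To blame the model, though, you need populations that reflect its equilibrium preferences.

Your 60% acceptance tells you that neighboring temperatures overlap well in energy. Replicas can nevertheless travel up and down the ladder without changing shape. In a small, rigid ring, rearrangement requires several backbone torsions to move together, and those barriers can remain slow to cross even at 455 K. A microsecond may be enough, but nothing you describe demonstrates it. Peptide bond isomers worry me less, because you start all-trans, the target is all-trans, and there are no N-methyl groups to encourage cis bonds.

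How much does agreement among the repeats add? All three are built and minimized the same way, so they probably begin in the same basin, and fresh velocities are forgotten within picoseconds. If ring closure leaves them on the wrong side of a high barrier, each will settle into the best conformation available on that side. You would get the same dominant cluster, closely matching populations and a reproducible 2.2 Å error, even if the force field strongly preferred the NMR structure. Discarding the first 100 ns cannot remove a trap that outlasts the run.

I can't tell from these facts whether trapping or model error is more likely, so that result alone wouldn't justify your report. Start one of the three repeats with every replica in the NMR conformation, keeping everything else the same. If it leaves that conformation and reaches the same populations as the other two, you can say with good confidence that this force field and water model favor the wrong structure. If the answer depends on where you started, report the case as unconverged and leave it unscored.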